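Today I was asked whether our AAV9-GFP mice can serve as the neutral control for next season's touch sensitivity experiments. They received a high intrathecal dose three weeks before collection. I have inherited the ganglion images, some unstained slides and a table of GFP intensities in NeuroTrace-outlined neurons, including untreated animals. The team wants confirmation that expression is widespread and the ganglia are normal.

I cannot establish health from cells selected for staining normally. Strong expressers can lose NeuroTrace, and satellite cell nodules can replace neurons, which might itself alter sensation.

I will search unsaturated GFP images for unoutlined, nucleated neurons, thresholding against untreated tissue. Adding those positives (A) to the table's positives (P) and total (N) gives 100 × (P + A)/(N + A). That correction is unvalidated, so I will show the original too. Above all, I will score adjacent hematoxylin and eosin sections blind. If I find lesions, I cannot call this control neutral.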